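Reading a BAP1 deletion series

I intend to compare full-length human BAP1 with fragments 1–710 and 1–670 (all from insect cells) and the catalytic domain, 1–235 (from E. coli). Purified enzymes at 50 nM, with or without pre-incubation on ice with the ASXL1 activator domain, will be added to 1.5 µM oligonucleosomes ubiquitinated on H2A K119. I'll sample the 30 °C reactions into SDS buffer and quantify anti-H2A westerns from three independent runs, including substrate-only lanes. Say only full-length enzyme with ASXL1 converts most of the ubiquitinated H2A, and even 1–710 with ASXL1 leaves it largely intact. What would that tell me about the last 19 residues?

Let's pick the comparison that carries the argument. The 1–235 fragment differs in expression host and lacks the ASXL1-binding region, so it says little about the tail. Full-length and 1–710 share a host, substrate, activator and blot, so those influences should largely cancel.

What might not cancel is the fraction of working enzyme, since equal protein concentrations need not mean equal active sites. Could truncation have damaged 1–710? We have thirty substrate molecules per enzyme, and moving from mostly converted to largely intact implies a rate drop of very roughly tenfold. Ordinary differences between preparations would not do that. We would need most of the protein to be dead, and removing a short, basic, probably flexible tail hundreds of residues from the catalytic domain is unlikely to cause that.

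Could we have lost ASXL1 binding instead? The activator docks on the helical UCH37-like domain just upstream, which 1–710 essentially retains, whereas 1–670 cuts into it. That makes 1–670 ambiguous but should leave 1–710 able to respond. Comparing it with full-length enzyme on ubiquitin-AMC, with and without ASXL1, would confirm both points, and we should expect similar activities.

So we can conclude that residues 711–729 are needed for efficient deubiquitination of nucleosomal H2A by ASXL1-activated BAP1, and that ASXL1 cannot compensate for their loss. Their positive charge makes nucleosome engagement, probably through DNA, the likeliest role, although demonstrating that takes a binding assay. Their nuclear localisation function is irrelevant in this purified system.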